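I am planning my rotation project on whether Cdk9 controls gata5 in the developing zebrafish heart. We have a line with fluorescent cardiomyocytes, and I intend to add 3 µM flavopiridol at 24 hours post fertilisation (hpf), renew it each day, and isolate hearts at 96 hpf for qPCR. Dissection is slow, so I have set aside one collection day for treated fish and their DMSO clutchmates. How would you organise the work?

Spread the dissections across several ages, giving priority to the first hours of treatment. In whole larvae, Cdk9-dependent phosphorylation can be back to normal by 96 hpf despite renewed drug, and the related gene gata4 can go from low to high. Your single collection could therefore give you the wrong sign.

1. Take treated and DMSO clutchmates at about 27, 48, 72 and 96 hpf, saving material for both RNA and protein every time.
2. Run blots for Ser2-phosphorylated RNA polymerase II, Cdk9 and a loading control. Include total polymerase II if an antibody works in fish, or you will be unable to distinguish phosphorylation from abundance. Use heart tissue where feasible, and say so wherever whole embryos have to stand in.
3. Normalise the phospho-Ser2 band, then divide the treated value by the control value for that age. If the result dips and then heads back towards one, suspect adaptation. An accompanying increase in Cdk9 would fit feedback, although drug tolerance or other kinases could also restore the signal.
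4. Base your answer on gata5 in the earliest collection with a ratio clearly below one. A decrease there suggests that Cdk9 supports expression, even if the gene is high at 96 hpf. Regard any later reversal as possible rebound, including when phosphorylation stays down. A malformed heart cannot tell you that the drug is still acting.
5. Compare with a genetic reduction of cdk9, as flavopiridol inhibits other kinases too. Measure the protein, because a morpholino can remove most of the message and little of the protein, making an unchanged gata5 result inconclusive.

The recovery pattern rests on limited whole-larva evidence. It is not established for the heart or as the cause of raised expression, so your own series matters. If you manage only the last collection, describe a prolonged-exposure response that may be compensatory, and state that activity may have returned.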